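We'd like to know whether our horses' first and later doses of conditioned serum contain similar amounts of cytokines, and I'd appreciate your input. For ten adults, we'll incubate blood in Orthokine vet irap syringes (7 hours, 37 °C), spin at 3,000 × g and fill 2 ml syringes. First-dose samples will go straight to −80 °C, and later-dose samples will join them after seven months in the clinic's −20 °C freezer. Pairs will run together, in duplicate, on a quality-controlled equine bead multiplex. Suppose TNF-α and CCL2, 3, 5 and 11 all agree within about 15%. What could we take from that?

The natural reading is that first and later doses contain similar amounts of these five mediators. Agreement within about 15% is close to the ordinary variation of a bead multiplex, and running each horse's pair together removes differences between horses and assay runs.

Cytokines can deteriorate over months at −20 °C, but your design measures exactly that. To conceal a substantial loss, the reference samples would have to decline by nearly the same amount at −80 °C, where these proteins are generally much more stable. Any change during preparation is shared by both doses and is part of what the horse actually receives.

With readings inside the assay's quantifiable range, you could conclude that seven months in your clinic freezer causes no substantial change in measured TNF-α or CCL2, 3, 5 and 11. Report the later-to-first ratio and its confidence interval for each across the ten horses. For the cytokines you measured, the later doses are comparable to the first, and your current storage is adequate.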